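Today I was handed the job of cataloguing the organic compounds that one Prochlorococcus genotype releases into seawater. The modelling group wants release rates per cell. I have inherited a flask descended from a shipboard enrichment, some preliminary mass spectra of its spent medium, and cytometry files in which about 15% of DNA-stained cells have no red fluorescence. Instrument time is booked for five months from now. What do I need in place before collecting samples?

Above all, I must dry drops holding about one cell each onto a filter lying over live helper bacteria. Those nonfluorescent cells are probably heterotrophs that consume and release compounds, so my spectra describe a community until I have a clean clone. Pour plates would probably let them swim into colonies, and liquid dilution would remove support that lone cells often need. The filter passes that support, and drying stops the swimming.

I'll first passage during exponential growth, aiming for under 10% heterotrophs, and raise Henriciella to mid-exponential phase in marine broth.

My base will be 0.3% low-melting-point agarose boiled in sterile seawater. Pro99 nutrients, fresh sodium sulfite (1 mM), and sodium bicarbonate (6 mM) go in at 45°C, and helpers (100,000/mL) at 35°C. Each dish gets 15–20 mL and at least ten minutes to cool.

With dilutions of 500, 250, and 125 cells/mL ready, I'll lay down 47 mm, 0.2 µm polyethersulfone filters at the last moment, since early placement slows drying. Each takes twelve 10 µL spots, then 30–60 minutes in the flow hood until completely dry.

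The sealed plates stay upright at our normal light and temperature, away from warm shelves that cause condensation. Separate undiluted spots should grow within two weeks, and single colonies in four to six. I'll run pour plates too. Success varies by strain: if only controls grow, I'll switch helpers, and if pour plates also fail, I may need liquid dilution with helpers removed afterward.

At the lowest input, I want roughly 1.25 colonies per spot and exp(−1.25), or 29%, empty spots. Far fewer colonies would leave clonality doubtful.

I'll pick many of those colonies into 200 µL each and test 20 µL in 180 µL of marine broth for three days. Only clones with clear broth and no chlorophyll-free SYBR-stained cells, rechecked after scale-up, will supply the mass spectrometer.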